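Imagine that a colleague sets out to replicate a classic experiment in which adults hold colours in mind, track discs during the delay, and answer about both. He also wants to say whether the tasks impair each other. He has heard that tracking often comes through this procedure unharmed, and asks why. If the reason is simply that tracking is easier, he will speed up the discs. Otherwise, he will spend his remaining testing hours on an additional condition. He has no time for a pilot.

The reason has not been established, but unequal difficulty is not a sufficient explanation, since the imbalance survives calibration of both tasks. Putting tracking inside the delay may favour it and mask a cost. It is also possible that the alternative procedure, with a common start, creates a cost through competition while the displays are encoded.

He can choose without settling this. He should keep the original condition for the replication and spend the remaining hours on the additional one.

In that condition, each task is calibrated alone to about 70% correct. Colours and ringed targets then appear together for about 1.2 seconds. After several seconds of motion, the tracking probe and the colour probe appear together, and only then is the observer asked one question, chosen by chance. Single-task blocks with matching displays provide the baselines, and he should examine individuals as well as the group.

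He can expect each task to lose roughly 10 to 20 percentage points. He should add this condition and present its costs as general interference, leaving shared storage out of his claim.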